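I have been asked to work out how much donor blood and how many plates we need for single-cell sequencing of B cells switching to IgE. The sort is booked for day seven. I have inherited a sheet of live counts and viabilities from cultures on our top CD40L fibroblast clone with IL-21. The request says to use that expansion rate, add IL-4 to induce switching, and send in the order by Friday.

I should budget from a fresh pilot on plentiful low-CD40L feeders, about 4,000 per 1,000 B cells. The inherited rate probably overpromises, since even 1 ng/mL IL-4 can reduce survival, especially with high CD40L.

I'll titrate IL-4 from 0.1 ng/mL, give it only at seeding, and maintain IL-21 at 10 ng/mL. Feeder rankings are thinly tested, so I'll include our top clone and IL-4-free controls across several donors.

Wells needed will equal our target divided by live IgE-positive cells per well on day seven. That sets the blood order.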